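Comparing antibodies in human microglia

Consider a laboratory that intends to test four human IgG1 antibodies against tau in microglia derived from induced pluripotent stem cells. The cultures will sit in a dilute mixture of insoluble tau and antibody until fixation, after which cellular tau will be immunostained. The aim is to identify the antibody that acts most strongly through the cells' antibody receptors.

Brighter need not mean better. In neonatal mouse primary microglia continuously given low-dose insoluble tau, active mouse IgG1 antibodies reduce staining, while preventing Fcγ receptor engagement can roughly double it relative to tau without anti-tau antibody. Rewarding brightness then reverses the ranking.

This pattern is not established for human cells or antibodies, so first compare complexes with and without a human Fcγ receptor blocker at the usual endpoint. Where blockade dims the cells, brightness is a reasonable score. Where it brightens them, rank by net lowering, 1 − (antibody signal/isotype control signal), within each preparation.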